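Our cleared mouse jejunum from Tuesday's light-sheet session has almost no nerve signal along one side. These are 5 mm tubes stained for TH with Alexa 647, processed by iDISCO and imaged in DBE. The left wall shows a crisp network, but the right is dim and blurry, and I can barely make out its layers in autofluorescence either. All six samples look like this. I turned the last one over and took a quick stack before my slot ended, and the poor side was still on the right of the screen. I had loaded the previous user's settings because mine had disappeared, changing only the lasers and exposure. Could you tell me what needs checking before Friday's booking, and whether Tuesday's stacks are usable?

My best bet is that the borrowed settings used only the left light sheet. Light reaching the right wall would then have crossed the whole tube, becoming dimmer and more scattered. Assuming your flip swapped the walls, the fault follows the microscope, and the poor autofluorescence also argues against a staining problem.

Before Friday, compare Tuesday's metadata with a good session, looking at which sheets were active, the horizontal focus position, sheet NA and blending mode. If only the left was on, enable both and blend them. If both were on, the sheet's thinnest point may have been over the left wall, so recentre it and either lower the sheet NA or use dynamic focus, if available. Also confirm that any medium setting is for DBE. If all that looks right, ask the core to check whether the right sheet is misaligned or blocked.

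On Friday, spend ten minutes imaging one mid-tube plane with the left sheet alone, then the right. Each should give a crisp near wall, and the same features should coincide before you blend them. If the right sheet won't cooperate, image from the left, turn the tube 180 degrees about its long axis and repeat. Should the tubes look cloudy, return them to fresh 100% methanol, then DCM and fresh DBE, since residual water worsens the falloff.

Tuesday's stacks are usable for pictures and local measurements of the left wall, provided you select equivalent regions using autofluorescence sharpness. I wouldn't use them for whole-tube density or pool them with two-sided acquisitions, because brightness correction can't recover unresolved fibers. If both sheets were on and saved separately, check the unmerged files, as you may already have a good right wall.

Otherwise, plan to reimage all six. Alexa 647 keeps well in DBE in full, tightly closed tubes in the dark. Once the image looks right, save a copy of the settings with your data.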